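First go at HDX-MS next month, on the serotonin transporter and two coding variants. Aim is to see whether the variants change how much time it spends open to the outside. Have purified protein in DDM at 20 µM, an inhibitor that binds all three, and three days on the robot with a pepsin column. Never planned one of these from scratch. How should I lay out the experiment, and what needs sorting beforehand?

Compare all three proteins with and without inhibitor, which provides your outward-open reference if it favors that state (ibogaine doesn't).

1. Beforehand, optimize digestion and build peptide maps, checking coverage of both vestibules. Start with a cold pH 2.5 quench containing urea and TCEP.
2. Prepare maximally deuterated controls, and budget 50 pmol per injection, about 100 µL per protein.
3. Preincubate with inhibitor, keeping it saturating after tenfold dilution into D2O, and match DMSO.
4. Label for 15 seconds, 2, 15 and 60 minutes at 25 °C. Run one complete, randomized replicate daily (24 injections plus blanks).

More outward opening should increase extracellular uptake and decrease intracellular uptake, whereas increases everywhere suggest destabilization. Compare only identical peptides, since substitutions change intrinsic exchange rates.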